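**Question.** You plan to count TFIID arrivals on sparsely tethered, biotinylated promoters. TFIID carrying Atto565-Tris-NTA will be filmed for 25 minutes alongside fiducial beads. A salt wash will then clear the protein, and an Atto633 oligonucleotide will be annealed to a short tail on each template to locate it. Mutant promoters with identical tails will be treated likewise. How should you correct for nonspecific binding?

**Model answer.** Two labels are used at one position, which raises the possibility that they interact independently of their carriers. Atto633 can attract Atto565-Tris-NTA, producing false arrivals precisely at DNA positions, where background measured elsewhere cannot account for them.

That requires the mapping dye to be on the DNA while protein is being recorded. Here it enters the chamber after the film has ended, so it cannot have caused any recorded arrival. There is no reason to build in a restriction site or cut off a dye.

The ordinary corrections apply. Align the map to the film using the beads, and set the colocalization radius from measured offsets. Score equal-sized DNA-free regions to estimate surface sticking, and subtract that background. Then compare wild-type with mutant templates to isolate sequence-specific binding.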